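An effect that comes and goes between observations leaves no record. I met this twice in today's reading.

Bacteria making the brown pigment pyomelanin can hold most precursor when colour first shows. It then nearly disappears, probably by oxidation, so analysing a dark culture can suggest the wrong pathway.

PP7, a protein that grips an RNA hairpin, stays bound for only seconds in cells, for unknown reasons. Widely spaced microscope frames miss most visits. The mechanisms differ, but in both cases absence may just mean bad timing.

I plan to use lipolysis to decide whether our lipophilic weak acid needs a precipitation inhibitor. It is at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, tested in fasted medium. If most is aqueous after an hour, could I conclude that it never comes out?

No. My unwatched hour is like the gap between frames, and separated drug may be as temporary as the precursor. I would underestimate the loss and might dismiss the inhibitor prematurely.

The particular fact I need is that these blends can give their highest aqueous concentration during dispersion and their lowest just after enzyme addition. Drug enters dense oil and precipitate, then partly returns. I have no colour cue, so I'll go by the clock: one sample just before enzyme, another about 5 minutes after, with lipase inhibited immediately. I'll spin both identically and compare them with uncentrifuged totals.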